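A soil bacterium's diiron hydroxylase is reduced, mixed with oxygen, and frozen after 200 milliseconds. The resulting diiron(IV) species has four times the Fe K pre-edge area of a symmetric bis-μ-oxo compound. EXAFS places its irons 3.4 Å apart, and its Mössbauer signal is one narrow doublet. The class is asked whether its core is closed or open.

1. Does the fourfold area favor opening?

No. Uneven bridges promote 3d–4p mixing, so closed cores can reach similar calculated areas without terminal oxo groups. How often they do is unknown.

2. Which observations separate the possibilities?

Compare the distance and doublet with each candidate's predictions. Closed cores should lie near 2.8–3.0 Å, subject to recalculation for these ligands, and strong distortion should give their irons distinct isomer shifts. Computing areas cannot replace either test.

3. What is the assignment?

The core is best described as open, because the long separation, similar irons, and intense pre-edge agree.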